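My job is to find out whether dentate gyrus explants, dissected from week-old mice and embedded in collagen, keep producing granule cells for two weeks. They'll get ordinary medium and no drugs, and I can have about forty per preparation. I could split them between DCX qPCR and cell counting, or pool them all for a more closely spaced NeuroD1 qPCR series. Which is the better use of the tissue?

The denser series is tempting, but it would hang everything on one borrowed assumption, namely that a gene which flags a short phase in the animal also measures traffic through that phase in culture. An extract adds up message from every cell. Should expression persist beyond its proper phase, the sum would conceal a shrinking intake of new cells. In my explants, NeuroD1 could then give me a smooth, level curve, and I'd recommend a culture that had largely stopped making neurons.

Whole hippocampal slices give me grounds for that suspicion. Their bulk NeuroD1 can stay near baseline for two weeks while granule cell production falls about 90%. Maturing granule cells may be the source, though that is untested, and if so, trimming down to the dentate wouldn't help. DCX and Hes5 do decline in untreated slices, to about half by day 3 and 20–30% later. I can't assume that either pattern carries over to collagen.

I'll split the tissue. I'll measure DCX in fresh explants and on days 3, 7 and 15, adding Hes5 if there is enough RNA. Sister explants will get BrdU for 48 hours from day 0 or day 7, then 14 more days before I count BrdU/Prox1 cells. If the later group has fewer, I'll keep only a transcript that also declines.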